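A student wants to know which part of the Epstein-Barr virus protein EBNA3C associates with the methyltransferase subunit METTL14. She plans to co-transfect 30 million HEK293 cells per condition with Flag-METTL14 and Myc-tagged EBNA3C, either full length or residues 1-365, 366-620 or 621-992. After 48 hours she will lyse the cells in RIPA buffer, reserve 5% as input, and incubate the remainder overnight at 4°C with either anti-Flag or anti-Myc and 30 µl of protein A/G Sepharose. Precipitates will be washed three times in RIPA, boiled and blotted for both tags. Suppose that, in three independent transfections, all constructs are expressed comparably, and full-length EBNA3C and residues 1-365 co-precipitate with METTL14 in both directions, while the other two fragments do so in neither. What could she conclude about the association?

The three fragments together cover all of EBNA3C, and only residues 1-365 behave like the full-length protein. Since expression is comparable, the failure of the other two cannot be put down to a shortage of protein, and three independent transfections make a chance result unlikely.

Could residues 1-365 simply stick to the beads or the anti-Flag antibody? That could put the fragment in a Flag precipitate, but it would not explain the reciprocal result, in which anti-Myc recovers METTL14. Nor is METTL14 sticking by itself, because it is absent when the same antibody and beads are used with the other two fragments. Its recovery depends on which part of EBNA3C is present, so background binding does not account for the pattern.

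Co-precipitation shows that proteins share a complex, whether they touch directly or through a partner, and this complex is stable enough to survive lysis and three washes in RIPA.

She can conclude that EBNA3C associates with METTL14 through its amino-terminal region. In co-transfected HEK293 cells, residues 1-365 are sufficient for the association, while residues 366-620 and 621-992 are not required and show no detectable association on their own.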